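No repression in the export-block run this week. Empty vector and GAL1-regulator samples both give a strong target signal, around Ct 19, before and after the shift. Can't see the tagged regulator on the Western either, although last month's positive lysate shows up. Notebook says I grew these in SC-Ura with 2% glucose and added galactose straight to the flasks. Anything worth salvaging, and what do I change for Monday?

The regulator almost certainly was never induced. Glucose represses GAL1 even when galactose is present, which explains both the blank Western and the lack of repression. Your positive lysate shows that detection worked.

The run can't tell you whether repression needs export, but keep the RNA as an uninduced control. Once normalised, it shows whether the shift alone changes target levels.

For Monday:

1. Start precultures over the weekend in SC-Ura with 2% raffinose at the permissive temperature, usually 25°C. Allow extra time, since growth is slower. Dilute on Sunday evening to reach OD600 0.4 to 0.5 in the morning, setting up two or three dilutions so that one is ready.
2. Take an uninduced sample, then add galactose to 2% from a 20% stock. Filter sterilise both sugars, since autoclaving can break them down.
3. If you can, pilot the induction with Western and RNA samples at 0, 30, 60 and 120 minutes. Use the earliest time that gives clear protein and repression.
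4. Induce before shifting, because the block also traps the regulator's own mRNA. Keep the induction short and sample at the shift, so you can separate earlier repression from what happens during the block.
5. Split each culture between permissive and restrictive temperatures, including empty vector with galactose and a wild-type strain. Take protein and RNA at every point, and check the Western before doing the qPCR.

If raffinose growth is poor, grow in glucose, wash twice in sugar-free medium and resuspend in galactose, allowing several hours or more for induction.

If there is still no protein, check endogenous GAL1 or GAL10 mRNA. A strong rise points to the construct or protein stability, so verify the plasmid and try fresh transformants. No rise points to the medium or the strain's GAL genotype.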